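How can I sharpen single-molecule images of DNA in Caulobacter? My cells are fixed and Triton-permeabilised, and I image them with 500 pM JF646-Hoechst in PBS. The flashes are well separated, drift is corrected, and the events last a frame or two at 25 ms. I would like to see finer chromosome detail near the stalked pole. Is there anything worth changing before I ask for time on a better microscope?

Try a different buffer first. Make fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, and bring it to pH 8.0 once everything has dissolved. Leave out oxygen scavengers.

People tend to skip thiols here because the probe already flashes by binding, and extra dark states would be unwelcome. However, JF–Hoechst conjugates emit more photons per frame in this mixture than in PBS, with little change in binding time. Localisation error goes roughly as one over the square root of the photon count, so staying in PBS can cost detail.

That is known from fixed E. coli, so check it in Caulobacter. Record a field in PBS, wash at least three times, and record it in the new buffer with identical probe concentration and settings. Before merging consecutive localisations, compare photons per frame and NeNA (nearest-neighbour) precision. If both improve, events are no shorter and the localisation rate is steady, adopt the buffer and merge for your final image. JF503-Hoechst benefits most, so expect a smaller gain with JF646.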